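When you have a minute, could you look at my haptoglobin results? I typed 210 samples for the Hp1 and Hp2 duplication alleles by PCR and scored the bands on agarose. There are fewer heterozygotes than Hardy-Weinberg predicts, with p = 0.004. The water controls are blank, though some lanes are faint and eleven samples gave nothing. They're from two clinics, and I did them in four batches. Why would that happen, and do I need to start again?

You probably needn't start again. The likeliest cause is dropout of the longer Hp2 product in poor DNA, making heterozygotes look like Hp1-1. Your faint lanes and failures fit that.

First, split the genotypes by batch, clinic and band strength. Excess Hp1-1 in weak lanes or one batch suggests dropout. If each clinic fits Hardy-Weinberg alone but their allele frequencies differ, pooling populations is the explanation, so analyse them separately.

Retype the apparent Hp1-1 samples, faint lanes and eleven failures with a separate short PCR across the Hp2 duplication junction, including a known heterozygote and an amplification control. Recheck Hp2-2 lanes for weak Hp1 bands, and re-extract persistent failures.

If the deficit survives and donors have East or Southeast Asian ancestry, test for the Hp deletion allele, whose carriers look homozygous. If it's still unexplained, retype the homozygotes with primers at different sites, since a variant under a primer can hide one allele on every repeat, even in good DNA.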